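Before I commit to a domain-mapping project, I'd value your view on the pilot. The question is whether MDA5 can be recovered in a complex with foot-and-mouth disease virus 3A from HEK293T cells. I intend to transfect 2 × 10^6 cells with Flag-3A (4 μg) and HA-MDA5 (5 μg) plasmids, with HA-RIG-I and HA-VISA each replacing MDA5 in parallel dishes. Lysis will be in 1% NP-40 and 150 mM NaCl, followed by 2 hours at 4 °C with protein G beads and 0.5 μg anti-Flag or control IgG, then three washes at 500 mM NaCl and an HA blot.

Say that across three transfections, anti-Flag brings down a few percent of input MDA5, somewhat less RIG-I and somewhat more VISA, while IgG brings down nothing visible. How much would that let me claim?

Your blot reports HA-tagged protein that stays on anti-Flag beads through the washes, so the question is what could hold it there without 3A. Binding to protein G, binding to antibodies generally, or simple sedimentation of aggregates should also give a band with IgG. That lane is blank. Direct capture by the anti-Flag antibody remains possible, but retaining a few percent of three different proteins through 500 mM salt would be unusually high background. A dish without Flag-3A would settle it.

The more serious thought is that overexpressed 3A might collect any partner, since all three candidates came down. Flag and HA have no appreciable affinity for each other, and the washes should remove most weak electrostatic binding. Salt would not remove hydrophobic association, however, and 3A has a membrane anchor. That matters most for VISA, which is also membrane-anchored, and less for soluble MDA5 in a cleared NP-40 lysate. Three positives are also unsurprising for proteins that signal together and share CARD domains. Indiscriminate binding is therefore the less likely reading, although this panel cannot demonstrate selectivity.

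Finally, endogenous VISA or RNA could bridge 3A to MDA5. That is plausible and would affect what a mapped domain means, but it would still count as recovery in a complex.

You could claim that MDA5 reproducibly co-immunoprecipitates with 3A when both are overexpressed in HEK293T cells, as do RIG-I and VISA. A few percent of input is a respectable recovery and enough to justify mapping. You could not yet claim direct binding, an association during infection, or an order of affinities. I would go ahead, including the dish without Flag-3A, an unrelated HA protein at similar abundance and an RNase-treated sample in the first mapping experiment.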